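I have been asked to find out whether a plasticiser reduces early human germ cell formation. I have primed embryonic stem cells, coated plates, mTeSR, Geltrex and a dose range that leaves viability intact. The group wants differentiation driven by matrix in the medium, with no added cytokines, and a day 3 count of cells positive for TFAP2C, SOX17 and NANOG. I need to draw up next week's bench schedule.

Put the 4% Geltrex on about two hours after plating. For me, that means seeding Monday at 09:00 and overlaying at 11:00, keeping 10 µM Y-27632 in the mixture because the cells are freshly dissociated. On Tuesday at 09:00 I will switch to inhibitor-free overlay, then refresh it daily. My habit would be to leave the matrix until that Tuesday feed, but I would get epiblast-like or amniotic cysts instead of germ cell-like cells with amnion-like neighbours. Even my vehicle controls would then have nothing for the plasticiser to reduce.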